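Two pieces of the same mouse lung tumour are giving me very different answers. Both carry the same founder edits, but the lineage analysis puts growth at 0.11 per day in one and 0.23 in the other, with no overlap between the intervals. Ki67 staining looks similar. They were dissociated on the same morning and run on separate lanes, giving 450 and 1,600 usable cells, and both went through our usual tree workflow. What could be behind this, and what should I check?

My best bet is that the workflow is treating the two samples differently, and I'd check the sampling fraction first. It should start from usable cells divided by the tumour cells in the population each tree represents. A shared default tells the model that the 1,600-cell piece comes from a population about 3.6 times larger, which pushes its growth up. Refit with separate values, varied severalfold either way, and again with the fractions estimated, since uneven recovery can make even a counted value misleading. Check the implied cell numbers against each piece's size. In a tumour that's months old, this may explain only part of the gap.

Next is lane quality. Dropout, ambient RNA and doublets all distort branch lengths, and the low yield could mean a poorer preparation. Compare UMIs per cell, missing targets and conflicting alleles, then apply the same filters and check that missing targets aren't coded as unedited.

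Then look at how the trees were dated. Shared founder edits show a common origin, but one piece may descend from a much later subclone, and stretching its root back to tumour initiation would slow its apparent growth. Fit both in one tree with a shared editing rate, and check for saturation or Cas9 silencing in either piece. If your workflow freezes a clustering tree and dates it with an editing model, misplaced cells may push divisions early and inflate growth in one piece more than the other. That may not apply to your recorder, so check by inferring topology and dates together on a subsample of each.

The quickest test is to downsample the larger set to 450 cells about ten times, match its read depth to the other lane, and rerun with your original settings. If it falls towards 0.11, the gap is technical, and repeating with only the cell number reduced tells you which factor matters. If it stays near 0.23, look at dating and biology. Bear in mind that intervals from a single fixed tree are too narrow, so compare across bootstrap or posterior trees.

A difference that survives all this could be real. Ki67 shows the cycling fraction at harvest, whereas the tree reflects division minus death over time. Look for one expanded clade in the faster piece, and stain adjacent sections for cleaved caspase-3. If it stays unresolved, report both estimates with their sensitivity to sampling instead of pooling them.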